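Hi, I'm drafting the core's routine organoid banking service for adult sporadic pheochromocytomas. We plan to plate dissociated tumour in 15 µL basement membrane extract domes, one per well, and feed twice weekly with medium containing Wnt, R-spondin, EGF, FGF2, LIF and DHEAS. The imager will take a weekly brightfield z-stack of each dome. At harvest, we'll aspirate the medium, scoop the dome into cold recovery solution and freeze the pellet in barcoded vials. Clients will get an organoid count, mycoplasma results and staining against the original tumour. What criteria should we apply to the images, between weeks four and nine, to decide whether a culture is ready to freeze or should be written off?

The obvious rule is to freeze when organoids grow in number and size, and discard when the dome stays static or empties. I need to know whether either appearance means failure in this tumour.

Adult pheochromocytoma cells generally divide very little in culture, yet can survive for months. A growth threshold would therefore reject viable cultures and favour those overtaken by stromal cells. Staining against the original tumour should catch the wrong cells being banked, and mycoplasma is tested separately. Neither test rescues a good culture that has been discarded.

An emptying dome is more troubling. These are neural crest derivatives that can extend processes and attach to plastic, and a 15 µL dome may soften or spread over nine weeks. My recollection, which is not firm, is that cells in such cultures can move out of the matrix and persist on the surrounding well floor. Stacks confined to the dome would record that as loss. Aspirating and scooping would then discard any floating clusters and leave attached cells behind, so the images and the small pellet would agree on a false failure. I cannot say how often this would happen, but nothing in the workflow would reveal it.

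I would therefore judge the whole well, adding a tiled scan that includes the plastic. From week four, I would freeze when intact, refractile clusters or attached cell groups are stable or increasing over three consecutive weekly images, without requiring growth. I would write off for contamination, or when the whole well shows only debris or fibroblast-like sheets, holding doubtful cultures until week nine. At harvest, I would spin down the medium and detach any cells on the floor, keeping that fraction separate for chromogranin A or synaptophysin staining, since brightfield cannot establish its identity.

Dome-only growth criteria carry a real risk of discarding living tumour, so I would base the decision on persistence across the whole well and harvest accordingly.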